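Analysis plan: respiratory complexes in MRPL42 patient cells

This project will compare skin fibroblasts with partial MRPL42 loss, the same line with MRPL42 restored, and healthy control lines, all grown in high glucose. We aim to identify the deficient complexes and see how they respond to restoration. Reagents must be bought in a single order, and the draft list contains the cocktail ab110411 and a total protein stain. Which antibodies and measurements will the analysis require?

We will add a COX4 antibody and reagents for a complex IV activity assay to the order. The cocktail represents complex IV solely by MT-CO2, whose band looks normal in MRPL42-deficient fibroblasts although enzyme activity and nuclear-encoded COX4 are low. Because it does detect the loss of NDUFB8, the cocktail alone would have us describe a combined deficiency as an isolated complex I defect.

1. We will harvest material for blots and enzyme assays from the same cultures, and measure complex IV activity in every group.
2. Each lysate will be probed with the cocktail and for COX4. COX4 will have a separate membrane or detection channel because it runs close to NDUFB8.
3. Bands will be quantified within the linear range and normalized to total protein. COX4 cannot serve as a loading control, since the defect lowers it.
4. For both MT-CO2 and COX4, we will divide the normalized patient signal by the normalized control signal, then repeat the calculation for the restored line.
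5. Normal MT-CO2 with low COX4 will flag a loss missed by the cocktail, and activity will show whether function is impaired. A normal MT-CO2 ratio will not be taken as evidence against the variant or for a mild defect.

Is the extra antibody sure to give us the answer? In these cells, we can rely on COX4 to expose the deficit and to return to normal when MRPL42 is restored, while MT-CO2 stays unchanged. A normal COX4 band does not prove complete rescue, however, because the wider set of subunits and basal respiration recover only partly. We will therefore buy the antibody and assay reagents together, and base any statement about recovered complex IV function on measured activity.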